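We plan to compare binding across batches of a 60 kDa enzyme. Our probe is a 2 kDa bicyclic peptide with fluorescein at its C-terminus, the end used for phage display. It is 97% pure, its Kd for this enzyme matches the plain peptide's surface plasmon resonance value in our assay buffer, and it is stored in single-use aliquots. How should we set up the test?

People often worry about getting enough polarisation change, but your thirtyfold size difference is favourable.

You are also relying on one conjugate to represent a small ligand, and attached groups can spoil a molecule's fit. Phage display offers no guarantee against this: fluorescein at the displayed junction can make a nanomolar peptide seem micromolar, perhaps through a clash or a change of shape.

That problem, however, would separate the labelled and unlabelled affinities. Yours agree for this very probe, enzyme and buffer, which is the criterion for accepting a tracer.

Use ordinary direct polarisation with the probe you have. Titrate each batch into about 1 nM peptide, fit anisotropy with the quadratic binding equation, and compare apparent Kd values. There is no need to order an N-terminal version.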